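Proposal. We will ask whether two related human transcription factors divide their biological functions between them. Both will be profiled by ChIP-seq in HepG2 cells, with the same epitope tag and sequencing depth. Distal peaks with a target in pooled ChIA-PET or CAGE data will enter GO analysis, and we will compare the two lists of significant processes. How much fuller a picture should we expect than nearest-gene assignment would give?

Review. Your measurements will count only where they coincide with what earlier surveys happened to find. If those surveys are patchy, the outcome reflects their reach as well as your biology, and a real effect can vanish because too little of its evidence was let through.

Published enhancer links are very patchy. You will gain some correct distant targets while losing all the signal from unlinked peaks, so I would expect no dependable improvement, and possibly a poorer picture. Your comparison adds a further risk. If both factors regulate a process, but one does so mainly through uncatalogued enhancers, you could report a division of labor that does not exist.

Links earn their advantage over nearest-gene assignment when proximity covers everything that they miss. Please keep the supported targets, allowing several per enhancer, and give each remaining distal peak to the gene with the closest start site. Use the enhancers at their reported widths, as padding them to 1 kb turns out to hurt far more often than it helps. With that map you can reasonably expect a clear gain on distal peaks, though only a small one if promoter peaks are included. Apply the same completed map to both factors, and use a test such as Poly-Enrich that allows for the amount of sequence assigned to each gene.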